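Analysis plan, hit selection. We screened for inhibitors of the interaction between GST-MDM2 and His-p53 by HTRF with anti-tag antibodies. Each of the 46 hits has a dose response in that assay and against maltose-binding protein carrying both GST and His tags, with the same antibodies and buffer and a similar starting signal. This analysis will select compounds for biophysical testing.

Ranking on primary potency alone would promote compounds that merely disturb detection, so we will apply the counter-screen first. Such filtering can discard real binders when the control contains a screening partner or a close relative. Maltose-binding protein is unrelated to MDM2 and p53, so ordinary exclusion is appropriate, without an additional control.

Using the 665/620 nm ratios, we will calculate inhibition as 100 × (vehicle − compound) / (vehicle − background). Compounds inhibiting both assays at comparable concentrations will be rejected. The remainder will proceed to binding measurements.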